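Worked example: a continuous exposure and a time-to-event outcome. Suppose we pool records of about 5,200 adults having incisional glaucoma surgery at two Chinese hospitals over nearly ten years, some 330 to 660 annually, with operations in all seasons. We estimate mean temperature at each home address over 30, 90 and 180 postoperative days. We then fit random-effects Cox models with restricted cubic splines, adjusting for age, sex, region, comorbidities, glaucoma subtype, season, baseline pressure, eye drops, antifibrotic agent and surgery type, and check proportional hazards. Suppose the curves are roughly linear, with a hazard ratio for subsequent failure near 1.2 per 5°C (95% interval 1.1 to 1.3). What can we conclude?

Warmer postoperative conditions are associated with surgical failure, with a roughly 20% higher adjusted hazard per 5°C (interval 10% to 30%) and no evident threshold across the observed range.

Could a decade of changing surgical practice explain this? It would have to track patients' temperature exposure. However, annual mean temperatures typically shift by only about a degree or less, while exposures differ by several degrees even within a season. Every year contributes hundreds of warmer and cooler recoveries under similar practice, and surgery type and antifibrotic agent are already adjusted for. Changing practice is therefore very unlikely to account for the gradient, and the estimate stands as an observational association.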